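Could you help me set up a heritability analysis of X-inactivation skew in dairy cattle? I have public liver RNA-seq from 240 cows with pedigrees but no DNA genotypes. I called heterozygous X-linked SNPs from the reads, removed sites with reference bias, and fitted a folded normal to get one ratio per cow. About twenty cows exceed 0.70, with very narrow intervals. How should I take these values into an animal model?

Screen each cow's autosomes before fitting any animal model. Some public samples are imbalanced beyond the X even after reference-bias filtering, possibly through pooling or contamination. They can give narrow intervals while inflating the variance you want to partition.

Run your identical calling, filtering and folded fit on the two autosomes nearest the X in size. Drop any cow for which either estimate is 0.60 or more. This cutoff is empirical, so check that most of your autosomal estimates lie between 0.50 and 0.60. Then estimate heritability from the remaining cows' X ratios.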